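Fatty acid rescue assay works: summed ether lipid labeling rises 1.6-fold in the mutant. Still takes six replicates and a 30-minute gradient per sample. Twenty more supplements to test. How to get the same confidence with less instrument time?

I'd split the sum by head group first, since a larger effect needs fewer replicates. Palmitate can restore ether PE labeling in cells lacking peroxisomal beta-oxidation while ether PC stays flat, diluting the summed rescue. Your mutant and supplements may differ, so check your existing runs. Then shorten the gradient and save all six replicates for confirming hits.

1. I'll pick one abundant, clean marker per class, such as PE(O-39:7) and PC(O-37:4) with heptadecanol, and subtract the no-label background. If PE carries the rescue, it becomes the primary readout, with PC reported separately.
2. Those and a few backup species go into a targeted method of 8 to 10 minutes on a 50 mm C18 column. Reinjecting existing extracts will show whether the effect and scatter hold. If overlapping isotopes or isobars distort them, I'll try 15 minutes.
3. Each supplement gets three independent cultures, with six untreated mutant controls, the known rescue and wild type in each batch. At a 15% CV, a 1.6-fold rise is about four standard errors. Near 25%, I'd need four or five replicates, unless PE gives a larger effect.
4. Anything above about 1.25-fold advances to six fresh replicates, since a lenient cutoff limits missed rescues. Only the best hits need the full gradient.

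The screen comes to roughly 12 hours, plus an hour per confirmed candidate and its controls, against 60 hours for the supplements alone now.

If the short method fails, I can pool the six cultures into two sets of three and keep the long gradient, which takes about 20 hours. Either way, I'll randomize injections and freeze half of each extract so borderline results only cost a reinjection.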